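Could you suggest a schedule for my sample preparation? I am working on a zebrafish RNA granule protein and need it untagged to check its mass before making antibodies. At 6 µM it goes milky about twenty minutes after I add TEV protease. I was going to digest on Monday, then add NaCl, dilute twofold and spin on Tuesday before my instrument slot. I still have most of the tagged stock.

Do everything on Tuesday, and screen arginine beforehand. Some condensates form below 1 µM and resist salt and glycerol, so your spin could discard the protein. Arginine can dissolve these, and fresh ones need less than day-old ones. Within an hour of a trial digest clouding, try 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine beside high salt, keeping protein concentration equal. Spin, and compare equal supernatant and unspun volumes on a gel. Use the lowest dose recovering nearly everything, add it early, and keep it in subsequent buffers.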